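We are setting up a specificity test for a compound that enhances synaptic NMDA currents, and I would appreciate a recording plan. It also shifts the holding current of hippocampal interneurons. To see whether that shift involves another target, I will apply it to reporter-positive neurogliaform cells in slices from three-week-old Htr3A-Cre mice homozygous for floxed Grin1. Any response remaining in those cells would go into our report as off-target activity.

A remaining response could simply come from remaining receptors. Unlike Nkx2.1-Cre, which nearly abolishes NMDA current with this allele, your driver leaves some in approximately three quarters of labeled cells, even in juveniles.

1. Verify that tentative fraction in your colony, initially allowing four recordings per null.
2. Measure every cell's NMDA/AMPA ratio before dosing, confirming a subset with AP5 afterward.
3. Judge specificity in cells with no synaptic NMDA current, checking whether any shift survives AP5.
4. Use neighbors with control-range ratios, probably half the labeled cells, as positive controls within each slice.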